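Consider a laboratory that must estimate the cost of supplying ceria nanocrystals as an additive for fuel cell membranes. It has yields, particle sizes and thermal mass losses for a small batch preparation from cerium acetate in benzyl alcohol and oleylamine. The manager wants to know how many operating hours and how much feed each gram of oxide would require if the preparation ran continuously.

The usual estimate assumes that the batch liquid can simply be pumped through a hot coil, but such a coil clogs, and the projected output never arrives. Base the costing on a reactor in which co-fed water boils freely. The vapour is believed to clear the passage by carrying droplets of reaction liquid forward, so a pressure regulator may be counterproductive.

A suitable unit mixes 0.05 M precursor at 2 mL/min with water at 1.5 mL/min in a cool tee. Its fluoropolymer line, of 1 mm bore, runs for 3 m at 120 °C, another 3 m at 180 °C and a final 3 m to cool. It ends open, anchored in a vented flask behind a fume hood shield.

Hourly output is roughly a gram of washed powder, a fifth of which is water, ligand and carbonate. Each gram of oxide thus takes about 80 minutes and 160 mL of precursor. Before quoting, confirm that crystals about double the batch diameter are acceptable, and monitor a full shift, since long-term fouling remains unknown.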